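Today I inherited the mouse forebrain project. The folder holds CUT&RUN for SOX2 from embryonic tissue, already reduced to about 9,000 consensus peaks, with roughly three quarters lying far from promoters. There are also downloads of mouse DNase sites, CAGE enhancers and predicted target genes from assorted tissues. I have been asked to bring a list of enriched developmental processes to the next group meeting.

Enhancers can act past neighboring genes, yet only a fraction of those connections have been cataloged. Distance alone will therefore misplace some of my peaks, while insisting on a recorded connection will erase real signal. My firm rule is that anything unlinked still goes to the nearest start site.

I'll handle peaks within 5 kb of a start site by distance too. For the enhancer layer, I'll pool the downloaded elements, remove promoter windows and keep every target supported by direct ChIA-PET, CAGE correlation or DNase correlation. I won't inflate elements to 1 kb, as that generally does more harm than good. Once every peak has a gene, I'll run Poly-Enrich for its length adjustment.

The support for this approach is human, so I should check it in mouse. Using several factors' peak sets, I'll compare it with nearest-gene assignment, scoring F1 for recovery of each factor's own GO processes against size-matched unrelated terms. I'll use a paired Wilcoxon test on identical peak sets and reserve some factors for confirmation.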